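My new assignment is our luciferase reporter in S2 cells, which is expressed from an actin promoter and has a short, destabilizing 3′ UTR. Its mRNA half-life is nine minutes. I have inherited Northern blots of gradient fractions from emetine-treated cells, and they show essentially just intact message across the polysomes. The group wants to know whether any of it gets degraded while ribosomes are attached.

Those blots could hide fragments, because the promoter keeps replenishing intact message. Exposing longer would darken both without changing their ratio. I need to cut the supply while existing transcripts decay.

I will give 5 µg/mL actinomycin D for one half-life, nine minutes, then add 100 µg/mL emetine for ten minutes before harvesting for gradients. That nine-minute wait costs about half the full-length signal but should raise the proportion of fragments. The timing has little testing behind it, so I will also try four minutes and emetine alone.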